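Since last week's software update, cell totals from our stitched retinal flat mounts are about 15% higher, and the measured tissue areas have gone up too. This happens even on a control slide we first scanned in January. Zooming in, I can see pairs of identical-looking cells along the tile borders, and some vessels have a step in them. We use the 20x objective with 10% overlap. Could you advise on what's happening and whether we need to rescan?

This looks like a stitching error: the overlapping strips are being placed side by side or misaligned, duplicating cells and inflating area. You probably won't need to rescan if the raw tiles were saved.

- Check whether the update reset the overlap from 10% or turned off tile registration, then restitch with both restored.
- If that fails, verify the 20x pixel size and camera rotation calibration, or use Fiji's Grid/Collection Stitching with 10% overlap and "compute overlap" enabled.

Test on the control slide first. Its count and area should return to January's values, with continuous vessels across the seams. Then reprocess everything stitched since the update, rather than applying a flat 15% correction. Rescan only if you have just the fused images or the raw tiles don't actually overlap.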